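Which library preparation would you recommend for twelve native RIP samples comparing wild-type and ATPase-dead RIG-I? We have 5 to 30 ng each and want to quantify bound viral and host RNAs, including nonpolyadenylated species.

I would use a stranded, random-primed total RNA preparation with neither poly(A) selection nor rRNA depletion. NEBNext Ultra II Directional RNA, following its protocol for purified mRNA or rRNA-depleted RNA, covers your input range. Keeping rRNA matters because hydrolysis-deficient RIG-I can become trapped on it, so depletion could erase a major difference between your proteins.

- Treat with DNase, clean up, and check sizes on a Bioanalyzer Pico chip. Fragment intact RNA for about 15 minutes at 94°C, or less if it is already degraded.

- Add equal amounts of diluted ERCC spike-in to each whole eluate before adjusting inputs, aiming for about 1% of reads. Normalizing to this and to recovered protein separates dilution by extra host RNA from lost viral binding.

- Prepare all twelve together from about 5 ng each, starting around 12 to 13 PCR cycles. Use unique dual indexes, ideally with UMI adapters, because small viral genomes produce many genuine duplicates.

- Sequence paired-end at 100 bases, aiming for 40 to 50 million pairs each. A shallow run first will show how much depth rRNA consumes. If your mutant binds ATP but cannot hydrolyze it (E373Q, unlike K270I), viral reads may be near background, probably because host RNA occupies the protein. Check viral RNA in inputs and eluates by RT-qPCR before buying more depth.

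- Include matched inputs, since the mutant can induce interferon and change the available RNA, and an untagged or IgG control for background.

If rRNA swamps the pilot, or you mainly want rarer transcripts, choose SMARTer Stranded Total RNA-Seq Pico Input v3. It takes up to 10 ng, includes UMIs and removes ribosomal cDNA after reverse transcription. Save an aliquot to measure rRNA by RT-qPCR.

Both methods underrepresent RNAs shorter than about 100 nucleotides. If leader RNAs or small Pol III transcripts are central, add a small RNA library, treating first with RNA 5′ polyphosphatase or RppH because triphosphates block 5′ adapter ligation.

For analysis, map to a combined host, viral and rDNA reference, retain multimapping reads for repeats, and count viral strands separately. Look for copy-back junctions too if your virus makes defective genomes, as these are often the dominant RIG-I ligands.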